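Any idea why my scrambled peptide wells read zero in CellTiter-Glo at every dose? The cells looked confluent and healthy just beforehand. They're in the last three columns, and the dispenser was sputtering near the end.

Most likely those wells never got CellTiter-Glo, because the dispenser ran dry or drew air. Toxicity would usually track with dose, and even dead wells tend to read above background.

Check the liquid levels, since wells that received reagent should hold twice the volume. If they're low and the plate is fresh, add reagent by hand, shake for two minutes, wait ten and reread. Treat that result as qualitative, because the timing differs.

If the volumes match, confirm that the read included those columns, then spike ATP into one well. Light means the reagent works, so check for cell loss and test the peptide stock.

For the repeat, load enough extra reagent for priming and dead volume, check that every tip streams evenly, and put vehicle wells at both ends.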